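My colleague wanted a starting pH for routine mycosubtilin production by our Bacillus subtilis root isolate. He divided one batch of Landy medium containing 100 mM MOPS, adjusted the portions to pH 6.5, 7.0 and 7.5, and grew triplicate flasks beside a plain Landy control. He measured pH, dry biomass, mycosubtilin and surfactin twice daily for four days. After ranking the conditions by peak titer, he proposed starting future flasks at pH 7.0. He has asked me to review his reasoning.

The usual approach is to rank the titers and credit the differences to pH, which goes wrong when the buffer changes along with the pH. In particular, 100 mM MES in the more acidic flasks can depress lipopeptide production severalfold, handing an undeserved win to neutral flasks containing MOPS.

Here, all three conditions came from the same MOPS medium, and none contained MES. That explanation is excluded, and his direct comparison is appropriate. I would finish the routine analysis as follows.

1. Plot the measured pH for every flask. Some drift is expected with MOPS, so confirm that the conditions followed distinct courses and describe them by starting pH.

2. Plot each product against time, showing the individual replicates. Four days of sampling gives him a fair chance of catching both a mycosubtilin peak and a late rise in surfactin. Mark any curve that is still climbing at the end.

3. Compare peak mycosubtilin titers with confidence intervals, treating each flask as one replicate. Show the unbuffered control alongside them.

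4. Divide each interval's gain in titer by its duration and mean dry biomass concentration. This specific productivity shows whether the better condition made more product per gram of cells or simply supported more cells.

5. Calculate the ratio of the two lipopeptides near the peak, and attach a harvest time to the recommended pH. Waiting longer could cost mycosubtilin while adding surfactin to the mixture.

Provided its advantage is clear against the variation between flasks, pH 7.0 stands as the best of the starting values he tried for this isolate. Although 6.5 is a reasonable first guess for mycosubtilin, it is no universal optimum and should not override his measurements. I see no reason to repeat the screen or add another buffer.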